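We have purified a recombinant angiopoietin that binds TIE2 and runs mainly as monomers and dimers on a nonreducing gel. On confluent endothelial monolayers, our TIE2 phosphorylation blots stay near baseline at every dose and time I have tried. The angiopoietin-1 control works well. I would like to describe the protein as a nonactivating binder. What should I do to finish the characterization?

Your description needs one more test. Poorly oligomerized ligands may switch on TIE2 only in small spots along cell borders. If a fraction f of baseline signal increases k-fold, a blot changes by 1 + f(k − 1), so tripling a tenth of the signal yields just 1.2-fold. Further doses may not fix that, and your strong control does not prove you could detect it.

Expose confluent coverslips to a titration for an hour, beginning near 300 ng/mL, alongside vehicle, angiopoietin-1 and angiopoietin-2. Fix, label nuclei, total TIE2 and phospho-Tyr992, and acquire matched, unsaturated images.

The decisive measurement is background-corrected phospho-TIE2 divided by total TIE2 within cell-cell contacts. Select several hundred contacts per condition at random, blind to the phospho image. Run at least three independent experiments and use those as your replicates.

A reproducible rise over vehicle means weak, junction-localized agonism, and TIE2 knockdown will check that the staining is specific. Keep "nonactivating" only if imaging is also negative and the controls behave, and limit it to the conditions tested.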